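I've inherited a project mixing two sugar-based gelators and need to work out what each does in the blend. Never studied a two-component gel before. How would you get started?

I'd start by comparing each gelator alone with a few blends, all prepared identically. You're trying to learn whether they build fibres together, form separate networks, or whether one gels while the other modifies it or stays dissolved.

Reproduce the inherited recipe first. Then make 1 mL samples at 100:0, 75:25, 50:50, 25:75 and 0:100 molar ratios, holding the total at your working concentration (around 1 wt% if you have none). Also make each component alone at the concentration it has in each blend, so you can separate dilution from interaction. Keep vials, heating, cooling and ageing the same, and record appearance, setting time, inversion and melting temperature.

Next, take the pure gels and the most interesting blend to NMR, setting them in the tube in deuterated solvent with an internal standard. Fibres are essentially invisible in solution spectra, so the missing signal tells you how much of each component has assembled. Sugar peaks overlap badly, so use aromatic or anomeric signals and a long relaxation delay. Warm in 5 °C steps. If each dissolves as it does alone, that suggests separate networks, while dissolving together at a new temperature suggests co-assembly. DSC is a good alternative if the peaks overlap or the deuterated solvent is expensive.

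For their mechanical roles, run rheology in triplicate, starting with a strain sweep at 1 Hz and then a frequency sweep within the linear region. This shows which component brings stiffness and which tolerates deformation, though a stiffer blend alone doesn't prove co-assembly.

If the picture is still unclear, compare the blend's IR or circular dichroism spectrum with the sum of the individual ones, since differences suggest altered packing. Microscopy helps when the two fibres look different, bearing in mind that drying can change them. Solid-state carbon-13 NMR (CP/MAS) on the wet gel shows which components are rigid, while saturation transfer difference (STD) NMR detects exchange with the fibres. Read STD alongside CP/MAS and the dissolved amounts, since a component that lowers the other's STD may be joining the fibres without displacing anything.

Before any of this, set aside one batch of each gelator for the whole study, because differences in purity or water content can masquerade as blend effects.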